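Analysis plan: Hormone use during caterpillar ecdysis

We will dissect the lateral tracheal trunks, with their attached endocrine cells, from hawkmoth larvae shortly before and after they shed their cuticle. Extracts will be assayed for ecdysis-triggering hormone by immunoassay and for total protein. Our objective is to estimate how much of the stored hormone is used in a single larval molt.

The usual calculation, 1 − (after / before) with steady protein as proof of recovery, confuses lost cells with emptied ones. The hormone resides in a few easily detached Inka cells, whose loss barely changes total protein. Comparable damage in crab pericardial organs can mimic about 95% depletion. A recovery control must share the hormone's location.

We will therefore verify every expected Inka cell before extraction, exclude on anatomy alone, report exclusions by stage, and compare only complete preparations. Otherwise, we will report amounts, acknowledge possible tissue loss, and give no percentage.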